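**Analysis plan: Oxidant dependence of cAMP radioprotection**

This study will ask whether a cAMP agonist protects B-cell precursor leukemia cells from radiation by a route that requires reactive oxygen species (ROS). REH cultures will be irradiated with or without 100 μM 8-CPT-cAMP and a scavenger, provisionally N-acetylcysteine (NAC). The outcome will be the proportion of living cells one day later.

We will use 100 μM ascorbate as the scavenger in place of NAC. Combined with 8-CPT-cAMP, NAC causes extensive apoptosis in these cells without DNA damage, so poor survival in that arm could not tell us whether protection requires ROS. The substitution removes this killing in REH cells.

Vehicle, agonist, scavenger and combination arms will each have an unirradiated counterpart. Toxicity will be assessed in the unirradiated combination, since the scavenger-only arm cannot expose an interaction.

Radiation-specific killing will be defined as 1 − (irradiated viability / counterpart viability). Protection will be the fractional reduction in this quantity produced by the agonist, estimated separately with and without ascorbate.

Because ascorbate's effect on ROS from this treatment is not established, we will measure CellROX Green two hours after exposure, alongside a positive control of 25–50 μM hydrogen peroxide for 30 minutes.

Unchanged ROS will prompt a change of scavenger. Reduced ROS with preserved protection will weigh against dependence. A reduction in both will support dependence and trigger confirmation with a second compatible scavenger.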